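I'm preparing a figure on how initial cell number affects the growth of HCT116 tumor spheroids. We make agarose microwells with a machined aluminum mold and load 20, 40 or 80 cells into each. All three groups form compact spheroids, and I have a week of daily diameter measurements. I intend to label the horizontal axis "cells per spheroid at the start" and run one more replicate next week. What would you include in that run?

Include a count of the cells left on the well walls, and use it to establish each group's starting number. Demolding can scar agarose so that it traps cells despite being non-adhesive, even with a polished mold. As many as half may miss the spheroid, and most of those stay put for days. Your loading numbers are therefore upper limits, however compact the spheroids look.

For each group, count about ten test dispenses from a stirred suspension. At a fixed starting time, image several wells per casting batch through their entire depth, using fluorescent cells in spare wells if needed. Calculate starting number = cells delivered − cells outside the aggregate. Confirm this with nuclear counts in a few aggregates before much division occurs.

Give both seeded and measured numbers, with standard deviation, well count and time. If essentially no cells lie outside the aggregates, the delivered counts stand. Evidence on typical losses is limited, so apply no blanket correction. Label the earlier runs "cells seeded" and note that incorporation went unmeasured.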